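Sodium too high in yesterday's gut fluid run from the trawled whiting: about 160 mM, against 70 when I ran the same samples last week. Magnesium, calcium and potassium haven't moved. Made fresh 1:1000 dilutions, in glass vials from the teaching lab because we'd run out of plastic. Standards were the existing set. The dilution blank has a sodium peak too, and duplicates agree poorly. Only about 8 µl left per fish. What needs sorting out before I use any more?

Sort out the glass vials first. Glass and detergent residue both release sodium, which fits the contaminated blank, poor duplicates and unchanged other ions. At 1:1000, your extra 90 mM is only about 2 mg/l in the vial. The less likely sources are the diluent and handling, including tips, filters and fingers.

To tell them apart without using sample, run diluent straight from its source, alongside three blanks in the teaching lab vials and three in new polypropylene tubes, left standing as long as yesterday's dilutions. Sodium only in the glass blanks settles it. If it appears everywhere, replace the water and any acid, then flush the instrument if it persists. If only the direct diluent is clean, change tips, filters and gloves.

Wait until you have plastic, rinse it with ultrapure water, and take a 70 mM sodium solution through the whole procedure. Go back to the samples once blanks are negligible and replicates read within about 5% of the target. Then 2 µl made up to 2 ml allows duplicates with half your fluid left over.

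Discard yesterday's sodium values, since the contamination is too variable to subtract. If last week's blanks were clean, those results should stand, and you may not need to use any more sample.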